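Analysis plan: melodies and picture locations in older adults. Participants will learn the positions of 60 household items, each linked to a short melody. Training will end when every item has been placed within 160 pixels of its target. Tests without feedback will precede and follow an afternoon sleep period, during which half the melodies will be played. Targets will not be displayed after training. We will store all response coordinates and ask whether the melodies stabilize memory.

Our primary outcome will be drift, the Euclidean distance between an item's pre-sleep and post-sleep placements. The training tolerance allows lasting individual offsets, and melodies probably reinstate positions with those offsets included. Distance to target discards direction, so it can understate stabilization even when adjusted for baseline.

Post-sleep distance to target will always be reported as the secondary outcome, since stable responses may be inaccurate and evidence for drift's greater sensitivity is preliminary.

We will discard items whose baseline error exceeds the participant's mean by more than two standard deviations, then match conditions on baseline error. Blind to condition, we will confirm that most participants' mean drift is smaller than their mean final error. Failing that, error will become primary.

Participant-level differences in mean drift, uncued minus cued, will be tested against zero, with positive values supporting stabilization.

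Finally, around each reference point, we will fit a mixture of a two-dimensional Gaussian and a uniform density of 1/screen area. The proportion of responses assigned to the Gaussian will be compared between conditions to assess guessing.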